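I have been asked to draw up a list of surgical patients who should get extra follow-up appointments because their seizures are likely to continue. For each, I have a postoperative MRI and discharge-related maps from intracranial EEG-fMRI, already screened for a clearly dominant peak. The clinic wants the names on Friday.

Listing everyone whose strongest peak survived would raise many false alarms. Patients often do well when a weaker cluster was removed, perhaps because electrodes dim the important activation. I will therefore overlay every significant cluster on the coregistered cavity and flag only maps with none resected. If surgery took only a weaker cluster, or clipped the main one while missing its nearby peak, I will write "indeterminate", which does not mean safe. Support is limited and other labs' findings vary, so I must first check this against our older patients' one-year outcomes.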